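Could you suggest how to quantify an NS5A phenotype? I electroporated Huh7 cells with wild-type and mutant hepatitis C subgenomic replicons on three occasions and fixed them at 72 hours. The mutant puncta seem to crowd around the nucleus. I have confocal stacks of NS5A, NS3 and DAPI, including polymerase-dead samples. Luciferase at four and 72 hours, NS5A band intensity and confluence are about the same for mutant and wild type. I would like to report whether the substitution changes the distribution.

You can compare the mutant directly with wild type. Such images become ambiguous when a mutant replicates poorly, because having less RNA and protein may itself change the pattern. One then needs unrelated mutants with equally reduced replication and protein. Your luciferase and blots show that wild type already provides the match, so additional mutants are unnecessary.

1. Document replication for each electroporation. Divide the 72-hour luciferase by the four-hour reading, express that relative to the wild-type ratio, and present it with the blots.

2. Use the polymerase-dead samples to set the background threshold, and apply the same detection settings throughout each experiment.

3. Hide the sample names and select NS5A-positive cells at random, so that striking cells are not favored.

4. Outline each nucleus from DAPI, detect the NS5A puncta, and calculate the shortest distance from each punctum to that outline. Take the median for each cell.

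5. Count puncta per cell as a separate readout, since a change in number is different from a change in position.

6. Repeat both measurements for NS3 to learn whether another replicase component moves too.

7. Average the cell values within each electroporation and compare mutant with wild type across the three pairs. Report the difference and its confidence interval.

If the distances are consistently shorter, report that the substitution shifts NS5A toward the nucleus without a detectable change in replication.

You do not need a plasmid experiment to reach that conclusion. It would address whether the shift can occur without replication, and either answer would still have to be read against your replicon images, since some NS5A mutants cluster from plasmids while looking normal in replicons. Localization results are mixed across laboratories, so name your cell line and replicon, and check that the shift appears in each electroporation.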